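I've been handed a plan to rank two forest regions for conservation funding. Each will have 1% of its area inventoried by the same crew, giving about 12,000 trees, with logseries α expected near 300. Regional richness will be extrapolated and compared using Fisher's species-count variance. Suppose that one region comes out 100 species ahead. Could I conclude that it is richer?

The comparison would judge a gap between two projections by the scatter expected of direct counts. Projections also carry uncertainty about everything unobserved, and a yardstick that omits this makes chance gaps look decisive.

Here each total would get a standard error near 14, and their difference one near 20. A lead of 100 would appear to be five standard errors, and we might steer the money on the strength of noise.

The fault is that Fisher's variance levels off at about α ln 2 without registering that 99% of each region went unvisited. Real standard errors at this coverage are about three to five times larger, even granting the logseries.

For each region I need observed species s, trees n, inventoried area a and total area A. I'll fit s = α ln(1+n/α), then form ω = aα/n, S = α ln(1+A/ω), U = S−s, x = a/(a+ω) and X = A/(A+ω). The variance is approximately U + (U/α−X+x)² × α/(s/α−x).

With the planned numbers, that gives a standard error near 60 per region. Adding the two variances gives about 85 for the difference. I would report a lead of 100 ± 170 species, conditional on the model, and leave the ranking unresolved.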